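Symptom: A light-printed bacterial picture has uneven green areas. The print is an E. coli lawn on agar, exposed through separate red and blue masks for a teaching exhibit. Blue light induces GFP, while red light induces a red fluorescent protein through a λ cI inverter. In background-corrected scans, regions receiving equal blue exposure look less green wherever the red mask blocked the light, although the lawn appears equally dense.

The usual remedy is to boost blue exposure where both proteins are made, but that assumes reporter burden, and those regions are already brighter. Map cI instead. It is highest in the red shadows, where it may suppress GFP without any designed connection.

Print the same masks on a lawn whose red sensor lacks the inverter. For each lawn, divide green signal per cell density in red-lit regions by that in red-shaded regions. An excess over one that disappears implicates the inverter, though protein load also changes. Support for this explanation is limited, so confirm it in liquid culture.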